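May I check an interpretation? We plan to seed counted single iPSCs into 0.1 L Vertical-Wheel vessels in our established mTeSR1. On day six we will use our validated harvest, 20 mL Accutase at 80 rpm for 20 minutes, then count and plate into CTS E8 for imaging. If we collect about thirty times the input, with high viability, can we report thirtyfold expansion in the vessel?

Most reviewers would question the starting number, since clumps are hard to count, but you are seeding single cells.

Your final number does come after a forceful collection step, and such steps understate a total when part of the target fails to come through. In protein work, a column that selects for charged sugar chains lets chainless fragments escape, making them look rare. The equivalent here is that cells grown in an unfamiliar medium can suffer 30–70% losses during stirring, probably from shear, while viability looks respectable.

That problem depends on what the aggregates were grown in. Yours meet CTS E8 only after counting. They grow in mTeSR1, for which this vessel, volume, speed and time recover essentially all the cells. So yes, divide the viable harvest by the number seeded and report that as the expansion.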